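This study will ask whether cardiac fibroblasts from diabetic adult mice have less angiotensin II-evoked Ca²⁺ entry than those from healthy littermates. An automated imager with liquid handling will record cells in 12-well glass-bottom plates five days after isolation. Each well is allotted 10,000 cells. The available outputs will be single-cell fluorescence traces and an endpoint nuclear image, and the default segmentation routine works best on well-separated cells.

**Rationale.** Seeding whole wells to suit the software would give only a few tens of cells per mm². On glass, such sparse fibroblasts become myofibroblast-like in about five days, release less Ca²⁺, and may lose measurable entry. Both groups could then appear identical regardless of diabetes. Analysis cannot repair this, so local density will be set above about 300 cells/mm² at seeding.

**Preparation.**

1. Non-myocytes from each heart will be pre-plated in a 25 cm² flask with 10% serum, with a medium change at two hours.
2. At 24 hours, they will be trypsinized for about three minutes, washed, counted, and adjusted to 1,000 cells/µL.
3. Each dry well will receive one central 10 µL drop, at most 6 mm wide, giving about 350 cells/mm² or more.
4. Following one to two hours of humidified attachment, 1 mL of medium will be added gently.
5. Serum will be replaced by 0.01% bovine serum albumin at least 24 hours before acquisition.

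**Measurement.** Fields will exclude the patch margin, and small regions inside cells will replace whole-cell outlines. Release will be the peak above baseline after 100 nM angiotensin II in Ca²⁺-free solution. Entry will be the sustained increase after restoring 2 mM Ca²⁺.

**Quality control.** We will calculate nuclei per mm² in every field and stain parallel wells for α-smooth muscle actin (α-SMA). Healthy controls must show both responses before comparison proceeds. Missing entry will prompt a review of density and α-SMA first.

**Comparison.** Responses will be averaged per mouse and compared at matched density and culture age, because poorer growth could imitate an entry defect.

**Limits.** The density target has little independent support and will be checked with a density series in our plates. α-SMA will be treated as a correlate of weak signaling. Dense wells will still be stained, since TGF-β can raise α-SMA and weaken responses despite crowding.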